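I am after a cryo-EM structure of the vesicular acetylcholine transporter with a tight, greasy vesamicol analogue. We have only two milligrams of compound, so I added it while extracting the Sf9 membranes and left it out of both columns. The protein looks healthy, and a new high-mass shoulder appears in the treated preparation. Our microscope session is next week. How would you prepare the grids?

Spend your remaining compound on purified protein. Even an inhibitor considered nearly irreversible can be missing after drug-free columns, yet load in detergent without the gradient that normally speeds binding.

1. Split each fraction. Give half 100 µM compound, in molar excess, for two hours on ice. Binding may survive one further drug-free sizing run, which would spare your stock.

2. Inspect the shoulder for color and extra gel bands, and search its peptide spectra against Spodoptera proteins. It could be a captured host complex, so it proves neither binding nor oligomerization.

3. If it is a uniform complex, its bulk may help alignment. Keep the extraction dose to produce it and the final dose to load it. Check the partner by colocalization and co-immunoprecipitation, and use partner-free structures to look for distortion.

4. Freeze both halves and compare pockets and conformations, modeling compound only into clear density.

The supporting evidence is narrow and experience varies between labs, so let that comparison tell you whether your transporter needs the second addition.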